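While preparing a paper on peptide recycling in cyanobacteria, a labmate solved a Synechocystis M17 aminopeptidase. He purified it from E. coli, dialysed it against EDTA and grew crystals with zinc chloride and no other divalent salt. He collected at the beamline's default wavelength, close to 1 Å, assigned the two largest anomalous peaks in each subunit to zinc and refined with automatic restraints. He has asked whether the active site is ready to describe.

It is not ready, because everything he observed is also compatible with manganese. An M17 enzyme can pick up that metal in E. coli and keep it at both sites despite chelation and exposure to zinc. Manganese gives a substantial anomalous peak at his wavelength, and zinc built into its density simply refines to about 0.8 occupancy or a raised B-factor. Evidence for such retention is slender, so he should measure the element before choosing either label.

First, he should back-soak a crystal in zinc-free solution, since mother liquor also fluoresces, and record an X-ray emission spectrum. The manganese line is at 5.90 keV and the zinc line at 8.64 keV.

Second, and most importantly, he needs two datasets from that crystal on opposite sides of the 1.283 Å zinc edge. Wavelengths of 0.98 and 1.305 Å will do, and Friedel mates must stay separate.

Third, he should compute an anomalous difference map from each, using refined phases and equal resolution limits.

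Fourth, he should divide the peak at 1.305 Å by that at 0.98 Å for every site. Zinc should give roughly 0.2 and manganese roughly 1.6, while a mixture may fall between. Noise varies between datasets, so any visible sulfur peaks should serve for calibration.

Fifth, he should read those ratios alongside the spectrum. An increase counts against zinc but also fits iron, cobalt, nickel or copper. Remaining ambiguity calls for bracketing another edge, such as manganese's at 1.896 Å.

Finally, he should refine with the supported element's scattering factors and oxygen distances, about 2.15–2.2 Å for manganese or 2.0–2.1 Å for zinc. He should look for flat difference density and B-factors close to the ligands', freeing individual occupancies if necessary.

Without further beam time, he should compare metal and sulfur peaks, obtain elemental analysis and call the assignment provisional. Even a firm assignment would not reveal the cofactor used in Synechocystis.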